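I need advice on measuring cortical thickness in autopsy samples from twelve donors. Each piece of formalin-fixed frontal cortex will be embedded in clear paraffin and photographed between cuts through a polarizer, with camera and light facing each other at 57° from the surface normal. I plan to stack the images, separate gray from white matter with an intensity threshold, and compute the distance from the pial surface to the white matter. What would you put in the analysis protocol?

The matching 57° angles are what I would change first. They put your light exactly at Brewster's angle, where embedded neocortex has weak contrast and strong vertical stripes, a poor basis for thresholding the inner cortical boundary.

Leave the camera where it is, with the polarizer passing the s-polarized reflection. Lift the light a few degrees and point it down at the face until gray and white matter separate clearly. Check a place where the cortex slopes beneath the wax. Too much lift can make buried tissue visible, which would shift your apparent pial surface and distort the thickness. Accept the remaining stripes even if extra lift would remove them.

The offset also reverses which tissue is brighter. Label gray and white matter from their anatomy, choose thresholds under the final lighting, and recheck them whenever the light moves. Correct the oblique view using a photographed calibration grid before measuring distances in 3D.

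Write the smallest offset that gives a clear boundary into the protocol, and hold it constant through each donor's series.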